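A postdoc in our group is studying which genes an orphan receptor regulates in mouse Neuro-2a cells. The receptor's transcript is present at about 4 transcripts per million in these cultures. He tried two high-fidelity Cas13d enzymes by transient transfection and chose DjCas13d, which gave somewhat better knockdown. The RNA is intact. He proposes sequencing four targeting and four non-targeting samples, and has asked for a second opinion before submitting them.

His plan is sound, and he should submit the samples. The time to worry about DjCas13d is when the target is abundant, roughly within the top 5% of transcripts. Plentiful target activates enough enzyme for bystander cutting to shift hundreds of genes, even though the rRNA looks fine, and hfCas13d is then the better choice.

Here the receptor is at about 4 transcripts per million, so there is very little RNA to activate the enzyme. For weakly expressed targets either variant appears acceptable, and taking the one with better knockdown is reasonable. Recloning into hfCas13d would cost time with no expected benefit.

He should compare targeting with non-targeting samples in the ordinary way, verify that the receptor transcript fell, and confirm the most interesting genes with an independent method, as for any knockdown. Reports on these enzymes differ between labs and no exact safe cutoff is known, so he can check in the same reads that the Cas13d transcript held steady between groups. That takes no additional experiment and need not delay him.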